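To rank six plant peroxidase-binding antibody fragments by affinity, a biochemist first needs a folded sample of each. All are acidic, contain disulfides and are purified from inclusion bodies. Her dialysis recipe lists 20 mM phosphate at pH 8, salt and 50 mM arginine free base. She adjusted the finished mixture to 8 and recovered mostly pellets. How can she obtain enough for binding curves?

Add arginine after setting the phosphate pH, and leave the mixture untitrated. At pH 8, only about 1–3 mM of the phosphate can still readily donate a proton. Most of the 50 mM arginine therefore stays unneutralised. With its amino pKa near 9, pH ≈ 9 + log(48/2), or roughly 10.4. Acidic proteins carry more negative charge there, plausibly discouraging aggregation, and acid reverses this. Because evidence is sparse, compare brief, cold refolds in untitrated and pH 8 portions. Choose by total binding activity at a common pH before committing the remaining protein.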